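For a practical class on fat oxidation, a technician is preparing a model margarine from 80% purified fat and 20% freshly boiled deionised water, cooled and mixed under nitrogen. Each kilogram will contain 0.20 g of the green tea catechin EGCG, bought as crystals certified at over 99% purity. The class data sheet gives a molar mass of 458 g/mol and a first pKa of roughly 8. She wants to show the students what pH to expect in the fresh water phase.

Most people would begin by treating the named catechin as a weak acid, and here that is the right choice. A pH reading reflects every acid and base dissolved in the water, so the calculation holds when the named compound accounts for what was added. It can be two or more units too high for formulated tea powders, whose unlisted bulk may include acid added to preserve the catechins. These crystals are essentially all EGCG, so there is no such bulk to allow for.

1. Find the aqueous concentration. EGCG strongly prefers water to fat, and each kilogram of margarine holds 0.20 L of water. The dose therefore gives 1.0 g/L. Dividing by 458 g/mol gives C = 0.0022 mol/L.

2. Account for the water. Deionisation removes bicarbonate, while boiling and handling under nitrogen keep carbon dioxide low. The catechin is the only acid that matters.

3. Write the equilibrium. Each molecule that dissociates gives one hydrogen ion and one anion. If each has concentration x, then Ka = x² / (C − x). Later dissociations contribute little in acidic solution.

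4. Simplify the expression. Such a weak acid barely dissociates, so C − x is nearly C. Then x = √(Ka × C), or pH = (pKa − log C) / 2.

5. Insert the values. The result is (8 + 2.66) / 2, or about pH 5.3.

6. Check the approximations. Here x is about 0.000005 mol/L, only 0.2% of C and well above the contribution from water itself. An error of 0.4 in the pKa would move the answer by just 0.2.

The technician can give the class an expected pH a little above 5. The students should read the fresh water phase promptly at room temperature, because unbuffered solutions take up carbon dioxide from the air.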